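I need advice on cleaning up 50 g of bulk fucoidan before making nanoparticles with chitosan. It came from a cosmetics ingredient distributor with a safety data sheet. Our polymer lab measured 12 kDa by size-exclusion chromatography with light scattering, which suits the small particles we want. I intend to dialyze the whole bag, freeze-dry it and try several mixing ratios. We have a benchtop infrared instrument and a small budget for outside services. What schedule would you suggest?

Put an identity check ahead of the dialysis. Material sold as fucoidan can be something else, such as mannitol, and still give a credible size. Purification cannot recover a polymer that was never there.

1. Today, scan powder straight from the bag. Be very wary if the sulfate band at 1210–1260 cm⁻¹ is missing. Peaks at 1000–1100 cm⁻¹ offer little reassurance, as mannitol produces them as well.
2. Spend the budget on composition. Request hydrolysis of 10 mg in 2 M trifluoroacetic acid (120 °C, two hours), followed by anion-exchange chromatography with pulsed amperometric detection. Ask for fucose, glucose, mannitol and uronic acids per gram of powder, plus an unhydrolyzed control.
3. Order combustion carbon and sulfur too. The expression 2.25 × (%S/%C) approximates sulfates per sugar if residues have six carbons and all sulfur is bound sulfate.
4. Start dialysis once the results agree on substantial fucose and sulfate. Buy another lot if either is lacking, and describe it as a mixture if other ingredients dominate.

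While you wait, label the bag "sold as fucoidan, identity unverified," and calculate no molar ratios from the 12 kDa.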